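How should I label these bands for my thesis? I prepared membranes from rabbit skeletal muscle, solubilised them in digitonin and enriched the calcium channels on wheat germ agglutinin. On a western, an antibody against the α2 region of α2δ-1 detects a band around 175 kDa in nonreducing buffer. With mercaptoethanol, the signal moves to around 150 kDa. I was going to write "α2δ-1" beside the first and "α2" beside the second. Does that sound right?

**Best answer**

Start with where the protein came from. Yours is native α2δ-1 from muscle membranes, which is normally cleaved into disulphide-linked α2 and δ, so go ahead with those labels.

A similar pair of lanes is misleading when the sample is soluble, C-terminally truncated α2δ-1 secreted from HEK293 cells. That material can drop by roughly 20 kDa on reduction although most of it has never been cut. Someone using it would need to see whether the reduced main band still carries δ and whether reduction changes the intact mass. Your protein matured in tissue with its anchor in place, so you don't need that extra work to label this figure.

Mercaptoethanol breaks the links between the two chains, and your antibody follows the larger one. You see no δ band because the epitope is on α2.

For the legend, try: "Native α2δ-1 migrated at approximately 175 kDa. Reduction yielded α2 at approximately 150 kDa, consistent with release of δ." Call these apparent sizes, since glycosylation affects migration.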